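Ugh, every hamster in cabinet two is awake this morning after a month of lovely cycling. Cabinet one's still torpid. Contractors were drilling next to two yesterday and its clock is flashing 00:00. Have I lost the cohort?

Almost certainly not. Drilling can rouse a whole cabinet, and the clock suggests a power cut that may also have warmed it or changed the lighting. Most should resume torpor within days to a couple of weeks.

1. Check the temperature, ventilation and light programme now, then reset the clock to the original schedule. Default long days are the main threat.
2. Read the temperature log. A flat trace points to vibration or lights, while a spike implicates warming.
3. Quietly check the animals, top up food and water, then leave them undisturbed.
4. Get further drilling rescheduled and the cabinet onto backup power.
5. Record the event and allow two normal bouts before sampling.

If few are cycling after three weeks, look for light leaks or continuing vibration, and sample from cabinet one meanwhile.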